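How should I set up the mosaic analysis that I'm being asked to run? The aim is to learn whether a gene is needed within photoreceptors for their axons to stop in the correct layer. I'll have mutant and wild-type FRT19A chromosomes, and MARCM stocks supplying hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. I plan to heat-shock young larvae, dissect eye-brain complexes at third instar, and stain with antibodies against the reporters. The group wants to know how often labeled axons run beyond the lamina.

Above all, I need to know where each green axon starts. Anti-GFP labels Bolwig's nerve in this genotype despite Tub-Gal80, and that nerve extends past the lamina. Simply counting deep green fibers would give me one spurious projection for each lobe.

I'll begin with the stock, by staining a handful of full-genotype larvae that have had no heat shock, using only anti-GFP. A labeled nerve and nothing else means that I can carry on and exclude it. With no signal at all, I'll confirm that the nerve is intact and that shocked siblings produce labeled clones before continuing. Green cells dotted around the disc would point me toward leaky FLP, while labeling of all photoreceptors would send me to verify that Gal80 is there. If I can't spare the larvae, I'll work on the assumption that the nerve may be green.

For the experiment itself, I must keep disc, stalk and lobe connected and image them together. My first task in each image will be to pick out the nerve. It originates near the mouth hooks, crosses the eye-antennal disc, where it has no cell bodies, and enters the brain along the optic stalk. I'll leave it out of the counts and keep the preparation, since its staining doesn't imply a general loss of repression.

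Next I'll trace the remaining axons, scoring only those that lead to a GFP-positive cell body in the disc. Nuclear Senseless will identify R8, so I'll add that antibody, and Ro-tau-lacZ will identify R2-R5. The lacZ signal can't replace tracing, because the nerve carries it too, and a deep double-labeled bundle is therefore no proof of mistargeting.

Finally, I need a baseline, as a few R2-R5 axons close to the nerve reach the medulla in normal animals. I'll score wild-type clones in parallel under the same rules and judge mutant overshooting against their rate.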